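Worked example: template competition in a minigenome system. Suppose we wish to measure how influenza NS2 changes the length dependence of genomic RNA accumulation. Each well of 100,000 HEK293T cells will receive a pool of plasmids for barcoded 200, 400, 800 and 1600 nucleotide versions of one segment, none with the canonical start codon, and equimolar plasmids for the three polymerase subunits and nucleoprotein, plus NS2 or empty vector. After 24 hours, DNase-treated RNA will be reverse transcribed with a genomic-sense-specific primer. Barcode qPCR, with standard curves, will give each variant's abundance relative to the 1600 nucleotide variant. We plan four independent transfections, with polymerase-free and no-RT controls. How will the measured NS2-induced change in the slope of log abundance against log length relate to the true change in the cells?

Each measured ratio is the true ratio multiplied by a recovery factor for that variant. The factor most likely to vary with length is reverse transcription efficiency, since long templates may be copied less completely than short ones. On a log scale, this adds a fixed offset to each variant and could tilt the slope within either condition.

However, the same templates, primer and chemistry are used with and without NS2, so both slopes receive the same tilt, and it disappears on subtraction. Unequal plasmid proportions in the shared pool cancel in the same way. Differences in transfection efficiency or RNA yield scale all four variants together and drop out on normalization to the 1600 nucleotide variant. The standard curves account for barcode amplification efficiency, while the no-RT and polymerase-free controls reveal residual DNA and RNA made directly from the plasmids.

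The measured NS2-induced change in slope should therefore match the true change in the cells in both direction and size, within the sampling error of the four transfections.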